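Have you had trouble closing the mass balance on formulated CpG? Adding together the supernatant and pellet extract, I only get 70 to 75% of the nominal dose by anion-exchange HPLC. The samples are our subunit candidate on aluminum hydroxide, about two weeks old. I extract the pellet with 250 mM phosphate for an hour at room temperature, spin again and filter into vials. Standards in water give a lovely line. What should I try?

Incomplete extraction is the likeliest cause, since CpG binds aluminum hydroxide tightly and can become harder to release with age. Spike CpG into blank extract and inject it filtered and unfiltered, alongside a second extraction of your pellet.

- If the second extraction yields more, pool two or three rounds of phosphate at pH 8 and 37 °C, mixing for two hours each.
- If filtering loses CpG, just spin twice, and especially avoid nylon.
- If both spikes read low, dilute the extracts and match the standards' matrix, since salt affects anion exchange.
- If aged samples show extra early peaks, suspect degradation and compare a fresh formulation.

Assay the original CpG stock too, because powder weight overstates content. If the gap persists, dissolve the pellet overnight in warm citrate, alongside a CpG control.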